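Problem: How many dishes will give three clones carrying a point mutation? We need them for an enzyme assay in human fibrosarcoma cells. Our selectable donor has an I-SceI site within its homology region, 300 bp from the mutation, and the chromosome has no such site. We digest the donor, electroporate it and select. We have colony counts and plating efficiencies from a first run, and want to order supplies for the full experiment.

Change the delivery before scaling up. In these cells, pre-cut donor can give about a third as many resistant colonies as donor cut inside the cell, and targeted clones may be too rare to find.

1. Move the cut about 1 kb from the mutation, keeping homology on both sides. At 300 bp, expect most targeted clones to lose the edit.
2. Electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.
3. Repeat the pilot. Integration frequency equals resistant colonies / (cells plated × plating efficiency).
4. Calculate dishes as desired clones / (integration frequency × viable cells per dish × targeted fraction × edit retention).

Assuming a frequency of 0.001, 100,000 viable cells per dish, one targeted clone per thousand colonies and retention of one half, three clones take 60 dishes on average. These planning values rest on narrow evidence, so allow extra and revise them as you screen. Confirm both junctions, sequence the edit, and sequence again after counterselecting for backbone loss.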